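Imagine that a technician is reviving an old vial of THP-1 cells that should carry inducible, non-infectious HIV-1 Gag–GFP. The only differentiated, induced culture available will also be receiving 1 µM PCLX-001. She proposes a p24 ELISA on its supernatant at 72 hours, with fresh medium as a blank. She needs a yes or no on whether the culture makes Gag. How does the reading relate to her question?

Let P be particle-associated antigen and S be soluble antigen. After subtracting the blank, ELISA reports E = P + S. Inferring P from E fails when S changes independently: with PCLX-001 in these cells, E roughly triples while P becomes undetectable. Questions about release therefore require pelleting through sucrose and a Gag blot.

Her question concerns only expression. If E is clearly positive, then P or S is positive, and either requires that the culture made Gag. The split between them is irrelevant. She should run the ELISA as planned and accept a positive result as confirmation.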